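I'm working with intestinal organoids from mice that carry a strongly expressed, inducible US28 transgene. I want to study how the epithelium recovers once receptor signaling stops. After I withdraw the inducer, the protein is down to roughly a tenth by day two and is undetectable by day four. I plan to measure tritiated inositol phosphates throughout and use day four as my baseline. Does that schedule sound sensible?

Use transgene-negative organoids as your baseline, because day four may still carry considerable activity. Very little US28 seems sufficient to drive much of the response, even below a blot's detection limit. On day two, expect something like half the original signal. That figure is uncertain in organoids, so measure protein and signaling together daily.

Subtract the transgene-negative value from each reading and divide by the corrected day-zero value. Start your recovery clock when that fraction approaches zero. If leaky expression keeps it elevated, you will need to delete the transgene.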